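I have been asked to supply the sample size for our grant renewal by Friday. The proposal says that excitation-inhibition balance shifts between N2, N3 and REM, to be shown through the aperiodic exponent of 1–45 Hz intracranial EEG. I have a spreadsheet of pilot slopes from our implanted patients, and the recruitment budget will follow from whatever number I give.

I can't size this from those slopes. A line steepens when the spectrum's bend moves down, and that is what I expect in N3. Under log10 P = b − log10(k + f^χ), χ should hardly vary among these stages. Borrowing an effect from broadband or 30–45 Hz slopes would leave us recruiting for a difference that is probably negligible.

The primary outcome has to be knee frequency, k^(1/χ). I'll get the pilot spectra, refit them, and estimate Cliff's δ for N3 against each other stage. That also checks an expectation whose support is still slim.

Assuming normality and equal variances, I can convert with d = √2·Φ⁻¹((δ+1)/2), where Φ⁻¹ is the standard normal quantile function. Regional N3 contrasts may be around d = 2, and REM versus N2 about half that. Patient-level effects could be smaller, so I'll shrink the estimates and try several within-patient correlations in the paired power calculation.

The exponent gets a predefined equivalence margin. I'll also reword the aim, because a knee shift with steady χ wouldn't demonstrate altered excitation-inhibition balance.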